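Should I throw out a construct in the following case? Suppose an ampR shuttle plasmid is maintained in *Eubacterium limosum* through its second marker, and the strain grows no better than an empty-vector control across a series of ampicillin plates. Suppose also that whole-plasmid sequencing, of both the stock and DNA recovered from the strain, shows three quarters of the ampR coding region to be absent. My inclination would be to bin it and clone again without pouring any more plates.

Two strains give the same growth pattern on a dose series when the marker adds no protection under those conditions. That can happen because the gene is broken, or because a sound gene has been paired with an unsuitable drug. The second case is real in *E. limosum*, where intact ampR can fail on ampicillin agar but select on carbenicillin at about 15–25 µg/ml. With a complete gene, you would run a finely spaced carbenicillin series before giving up.

Your sequencing result would settle the matter, however. A plasmid missing three quarters of the coding region cannot make a working β-lactamase. Protection against carbenicillin needs that same enzyme, so no related antibiotic, finer dosing or move into broth would restore it. The second marker explains why the cells still hold the plasmid, and the ampicillin plates mean just what they appear to mean.

Since the deletion would be in the stock as well, transforming again from that tube would be wasted effort. Discard the construct, rebuild it from a full-length gene, and sequence the replacement before using it.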